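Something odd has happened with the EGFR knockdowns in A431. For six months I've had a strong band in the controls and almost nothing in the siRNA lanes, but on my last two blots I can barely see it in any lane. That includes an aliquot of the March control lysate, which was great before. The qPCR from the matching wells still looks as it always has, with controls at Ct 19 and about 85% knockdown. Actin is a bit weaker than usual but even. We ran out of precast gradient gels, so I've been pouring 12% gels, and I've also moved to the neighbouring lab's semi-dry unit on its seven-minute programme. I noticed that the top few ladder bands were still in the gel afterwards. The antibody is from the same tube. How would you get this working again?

Your EGFR is almost certainly staying in the gel. At about 175 kDa, it barely moves out of 12% acrylamide in seven minutes, just like your upper ladder bands, while actin is small enough to mostly escape. The March lysate and unchanged qPCR both point to the blot, so your knockdown is probably fine.

Pour a 7.5% or 8% gel, which will still retain actin if you stop as the dye front reaches the bottom. Wet transfer in Tris-glycine with 10% methanol, at 100 V for 90 minutes with an ice pack or 30 V overnight at 4°C. Use 0.45 µm membrane, prewetted in methanol if it's PVDF. If large proteins still linger, add 0.05% SDS to the buffer.

If you have to use the semi-dry unit, keep the lower percentage gel and choose its high molecular weight programme, or extend to 10 to 15 minutes if the manual allows.

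Test with the March lysate and one control and siRNA pair. Before blocking, check that the 250 kDa marker has crossed and Ponceau shows protein near the top, and Coomassie stain the gel to see what's left. If transfer looks good but EGFR is still faint, try fresh primary dilution, secondary and ECL, then fresh lysate. Rerun the samples from both failed blots, since those knockdowns should still be usable.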